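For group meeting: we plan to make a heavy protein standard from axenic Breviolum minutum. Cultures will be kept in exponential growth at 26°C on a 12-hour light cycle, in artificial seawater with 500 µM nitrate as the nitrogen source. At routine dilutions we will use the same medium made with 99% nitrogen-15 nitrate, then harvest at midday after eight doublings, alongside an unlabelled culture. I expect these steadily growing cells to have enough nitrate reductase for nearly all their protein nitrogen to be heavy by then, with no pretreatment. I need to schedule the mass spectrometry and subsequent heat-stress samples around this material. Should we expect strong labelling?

Your expectation rests on whether these cells are really building their protein from nitrate. Algal nitrate reductase is often suppressed by ammonium and can vary over the light cycle, but your cultures already grow exponentially with nitrate as their nitrogen source. Whatever the enzyme's abundance, its activity must be sufficient for that growth. Changing the isotope requires no induction, and daily fluctuations will average out over so many generations.

Could light nitrogen come from somewhere else? Axenic culture excludes nitrogen-fixing bacteria, and artificial seawater should bring little beyond traces from vitamins and impurities, which are small beside 500 µM nitrate. These dinoflagellates can store nitrogen, including as purine crystals, but stores and recycled protein both belong to the starting biomass, which eight doublings dilute to one part in 256, or about 0.4 percent. With 99 percent label, that gives an ideal enrichment near 98.6 percent.

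Unlabelled nitrate carried over at the first transfer will lower that somewhat. However, repeated dilutions wash out the old medium along with the old biomass, so if you harvest near your starting density, only about one part in 256 of the original culture remains. I would expect a small penalty, leaving enrichment around 97 to 98 percent or slightly higher. That figure is per nitrogen atom, so peptides will show the usual lighter satellite peaks, which standard nitrogen-15 analysis accounts for. Heat stress could alter nitrate assimilation, but it cannot affect a standard already harvested at 26°C.

Yes, you should expect strong labelling without pretreatment, and I am confident enough to recommend booking the mass spectrometry and heat-stress work around it. The first run, alongside your unlabelled culture, will give you the exact enrichment to use in quantification.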